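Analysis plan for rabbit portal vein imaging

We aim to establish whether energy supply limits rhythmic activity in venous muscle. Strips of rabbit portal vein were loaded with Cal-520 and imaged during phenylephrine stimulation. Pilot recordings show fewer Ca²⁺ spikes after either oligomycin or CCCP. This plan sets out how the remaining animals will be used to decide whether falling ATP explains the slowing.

Matching inhibition will not establish ATP dependence, because oligomycin can suppress spiking by raising reactive oxygen species (ROS). We will repeat both drugs and vehicle with and without 10 µM MitoTEMPO, a mitochondrial antioxidant, and measure total ROS and superoxide. Each rabbit's inhibition, 1 − after/before, will enter a Welch's test comparing unpaired groups with and without antioxidant. Rescue confined to oligomycin will indicate an oxidative contribution distinct from CCCP's action. Residual inhibition will require confirmed ROS suppression and an ATP assay. Because published findings conflict, we will verify rescue in veins rather than assume it.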